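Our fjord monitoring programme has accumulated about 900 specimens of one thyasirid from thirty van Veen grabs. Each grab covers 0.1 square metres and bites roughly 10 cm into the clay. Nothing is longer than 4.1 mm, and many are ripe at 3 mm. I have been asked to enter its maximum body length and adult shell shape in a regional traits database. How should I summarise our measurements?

Enter 4.1 mm as "largest observed in grabs penetrating about 10 cm", and put 3 mm in a separate field for ripe specimens. Flag full-grown length and shape as unverified. A breeding clam may still have growing to do, and even 900 specimens cannot reveal animals beneath the jaws. Scarce ones could also escape within the bite: none in 3 square metres gives a 95% upper bound of about 3/area, or one per square metre, and patchiness makes that optimistic.

To lift the flag, you chiefly need different gear. Obtain large loads of clay from a deep-cutting anchor dredge or archived trawls, and compare lengths by gear, noting depth and area worked. Include big, angular thyasirids recorded as something else, and check their identity by larval shell or DNA. Graph proportions against length to see whether the outline stabilises.

If those loads give the same upper size, you can be much more confident. Do not inflate the figure as a precaution, because the evidence for overlooked adults is slight and many thyasirids do stay small.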